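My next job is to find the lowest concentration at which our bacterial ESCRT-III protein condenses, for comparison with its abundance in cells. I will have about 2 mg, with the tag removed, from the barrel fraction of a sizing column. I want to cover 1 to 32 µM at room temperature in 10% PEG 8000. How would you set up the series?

A tag is the usual suspect when thresholds look odd, but yours will be gone. The column fraction matters more, since it means you would be titrating whole complexes.

A subunit's mobile regions can be pinned down inside a complex, which probably explains why crowding may aggregate the complex yet condense the subunit. Your barrels would give you the onset of clumping, and you could conclude that no concentration makes droplets.

Dissociate them before adding PEG or salt. Prepare each dilution at twice its final concentration in 4 M urea, and mix it one to one with 2 M urea, 200 mM NaCl and 20% PEG, all buffered at pH 7.6. Check that the remaining 3 M keeps subunits separate and their cores folded, and score spheres by microscopy. This series will probably put the threshold too high, because urea opposes condensation. For the comparison with cells, repeat it without urea on an assembly-defective mutant, spacing the points closely around 4 µM, roughly where droplets should begin.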